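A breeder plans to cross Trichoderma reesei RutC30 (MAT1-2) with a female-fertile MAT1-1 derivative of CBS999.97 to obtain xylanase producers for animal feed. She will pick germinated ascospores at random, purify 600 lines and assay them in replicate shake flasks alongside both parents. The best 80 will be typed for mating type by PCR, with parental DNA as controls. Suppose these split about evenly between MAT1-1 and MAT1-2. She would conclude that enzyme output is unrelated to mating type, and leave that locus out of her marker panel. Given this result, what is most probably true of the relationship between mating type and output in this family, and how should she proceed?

A single locus in a haploid cross should segregate one to one, so an even split among the best 80 would ordinarily argue against a large effect. That reading assumes that the 600 lines were themselves evenly split, which has not been measured. Mistyping is a small concern given the parental controls, and purification and replicate flasks limit mixed cultures and ranking noise.

Could an even split instead conceal an association? It could if one mating type were scarce before ranking. RutC30 went through repeated mutagenesis and carries chromosomal rearrangements, including translocations. Crossing it with a wild isolate should give many spores with missing or duplicated segments. If only balanced products survived, the two parental types could remain equally common. However, duplications are often viable where deletions are lethal, and mutations that impair germination or growth add further asymmetry. Picking germinated spores at random samples only the survivors, so linked markers can be substantially distorted.

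The likelier direction is a shortage of alleles from the mutagenized parent, here MAT1-2. That parent also supplies the known alleles for high secretion, so poorer recovery and better production could offset each other. For illustration, if only 200 of the 600 lines were MAT1-2, a split of 40 and 40 would put 20 percent of them in the top group, against 10 percent of MAT1-1 lines.

The most plausible reading is therefore that MAT1-2 is underrepresented in the family and associated with higher output, probably through linked or co-inherited RutC30 segments rather than mating type itself. Distortion is a substantial risk, while its direction and size are less certain. She should keep the locus in the panel for now and type the remaining lines, or a random sample of about 200, then compare output between mating types. Dropping it would be justified if that comparison shows no useful difference.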